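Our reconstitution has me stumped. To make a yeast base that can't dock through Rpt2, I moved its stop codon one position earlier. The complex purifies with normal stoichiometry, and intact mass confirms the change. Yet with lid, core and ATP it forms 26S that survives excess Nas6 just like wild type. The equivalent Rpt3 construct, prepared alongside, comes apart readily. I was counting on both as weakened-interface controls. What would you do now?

I'd remake Rpt2 with the last three residues deleted, removing its whole HbYX motif, and keep Rpt3 as your weakened-interface control meanwhile. The intact mass and the parallel Rpt3 result say that the protein and assay are fine, so the difference is probably real.

Most likely, your tail still docks. Losing one residue is enough to make Rpt3 or Rpt5 mutants sensitive to Nas6, but Rpt2 needs the motif removed, possibly because the remaining tyrosine still holds in the pocket. Even then, expect a weaker response than with Rpt3. Retest beside wild type with 0, 0.1 and 1 µM Nas6, going up to 10 µM if needed, and look for loss of doubly capped 26S with a gain in free regulatory particle.

With the material you have, compare wild type and mutant across roughly 50 to 300 mM NaCl, with and without Nas6, and read out by native blot. Also measure Suc-LLVY-AMC hydrolysis without SDS, normalized to capped core. Lower activity with unchanged stability points to a gating defect, while earlier dissociation gives you a mild control under those conditions. If both look normal, that fits residual docking.

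Should the three-residue deletion also survive, try the salt series on it, since resistance to Nas6 doesn't prove normal docking. If any second control will do, use an Rpt5 truncation, checking base assembly and Nas6 sensitivity before relying on it.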